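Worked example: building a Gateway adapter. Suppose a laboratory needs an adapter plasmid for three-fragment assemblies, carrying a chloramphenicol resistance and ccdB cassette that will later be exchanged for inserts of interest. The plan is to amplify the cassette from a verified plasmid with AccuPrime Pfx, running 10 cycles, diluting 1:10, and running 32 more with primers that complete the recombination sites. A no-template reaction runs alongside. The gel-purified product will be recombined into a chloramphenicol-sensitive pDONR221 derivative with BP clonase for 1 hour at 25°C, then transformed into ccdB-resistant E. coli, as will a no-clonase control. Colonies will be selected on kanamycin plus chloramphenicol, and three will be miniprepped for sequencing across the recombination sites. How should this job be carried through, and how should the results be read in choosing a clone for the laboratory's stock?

Kanamycin selects for the donor backbone and chloramphenicol for the cassette, so unreacted donor cannot give colonies. The no-template PCR should be blank, and the no-clonase plate should be empty or nearly so, showing that template carryover is negligible.

The resistant host does not test ccdB, so could 42 cycles have silently damaged it? Errors accumulate with actual doublings, probably about 20 to 25 before the reactions plateau. At roughly three errors per million bases per doubling, about 2% of copies of this 300-base gene would carry a change, and fewer would be inactive. That is too rare to alter the plan. The recombination sites deserve the sequencing because they come from synthetic primers, which are more error-prone.

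Purify the band of the expected size, run the BP reaction, stop it with proteinase K, transform and sequence three colonies. Most or all should be correct. Keep one with both expected recombination sites intact and correctly oriented, and stock it in the ccdB-resistant strain under both antibiotics.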